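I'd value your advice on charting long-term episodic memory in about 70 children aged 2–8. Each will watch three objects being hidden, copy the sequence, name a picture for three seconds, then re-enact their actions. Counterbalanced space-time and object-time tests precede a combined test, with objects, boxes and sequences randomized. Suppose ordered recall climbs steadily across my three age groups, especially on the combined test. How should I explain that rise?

I'll ask what each step does besides its intended job. Watching the hiding loads three objects and places into visuospatial working memory. Copying confirms encoding, but also rehearses a motor sequence just before the test. The boxes, if still visible, let children keep the route active by looking at them. Randomization removes item biases without affecting any of this.

Picture naming is supposed to clear short-term storage, but three seconds is well within its duration, and naming mainly occupies speech, leaving spatial and motor traces largely available. It may also disrupt a two-year-old more than an eight-year-old.

Could working memory produce the whole rise? I think it easily could. Spatial span grows from roughly two items in young preschoolers to four or five by eight, straddling this three-item load. The combined test adds binding demands, so it should show the steepest rise on that account too. Because it always comes last, fatigue or interference could widen the gap further.

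I would describe the result as improving ordered recall and binding over a brief delay, probably with a substantial working-memory contribution. It would not establish long-term episodic development. For that, I would add a filled delay of at least 10–20 minutes, ideally also a day, with the apparatus hidden, and compare delayed with immediate recall on separate sequences after matching initial learning and measuring spatial span.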